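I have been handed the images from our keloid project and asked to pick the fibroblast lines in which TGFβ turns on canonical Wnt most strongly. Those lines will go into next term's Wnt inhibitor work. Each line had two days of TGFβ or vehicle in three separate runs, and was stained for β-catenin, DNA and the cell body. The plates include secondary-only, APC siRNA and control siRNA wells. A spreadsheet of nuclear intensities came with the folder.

My shortlist depends on whether any of these lines activates the pathway at all. Sorting that spreadsheet might just select the ones that accumulate the most protein. Fibroblasts given TGFβ can gain β-catenin everywhere, nucleus included, while Wnt transcription stays off. Blotting for the dephosphorylated "active" form won't help, since that can climb too.

So I need to return to the images. I'll subtract each nuclear mask from its cell mask to get cytoplasm, take backgrounds from secondary-only cells, and compute (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background) cell by cell. Then I'll compare run summaries against matched vehicle, keeping both intensities in view.

APC knockdown should lift this ratio, whereas general accumulation should leave it level or a little lower. A line becomes a candidate only if nuclear signal and ratio rise together. There is no established cutoff, and labs disagree about TGFβ's effect, so I'll verify candidates by AXIN2 qPCR before we order inhibitors. I should warn the team that the shortlist may be empty.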